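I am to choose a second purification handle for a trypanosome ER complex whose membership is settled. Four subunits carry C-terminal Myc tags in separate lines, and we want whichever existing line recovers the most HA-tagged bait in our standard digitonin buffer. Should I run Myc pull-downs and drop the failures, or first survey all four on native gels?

I would be eliminating candidates on one test, which loses real cases whenever some lack the property tested. Genuine membrane subunits can precipitate in only one direction, perhaps because a tag is buried. Labs report mixed results, so if I were assigning membership I would check native co-migration against untagged cells, and lower the detergent before trusting a missing band.

But I am choosing a handle. A true subunit that cannot retrieve the bait in our buffer is still useless for that job, and no native gel could change my choice.

I'll run the Myc pull-downs on equal inputs with the usual negative control, blot for HA, and keep the line that recovers most.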